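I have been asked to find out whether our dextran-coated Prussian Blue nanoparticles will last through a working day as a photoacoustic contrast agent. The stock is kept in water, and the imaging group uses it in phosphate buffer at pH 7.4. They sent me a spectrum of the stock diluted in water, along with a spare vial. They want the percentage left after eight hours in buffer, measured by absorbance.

An absorbance reading reflects both how much pigment is present and how strongly it absorbs at that pH. When Prussian Blue goes from water to pH 7.4, its band shifts to shorter wavelengths and loses roughly a fifth of its height within seconds. Acid reverses this, so it is not decomposition. If I divided by their water reading, even intact particles could look only 80% present.

My 100% must therefore come from the buffer itself. I will blank with particle-free buffer at the working temperature, mix stock into that same buffer, and read each replicate within a minute. Real breakdown generally takes hours, so I will miss little. Staying at the peak measured in buffer, I will calculate from blank-corrected values:

Percent remaining = 100 × A(buffer, 8 h) / A(buffer, just mixed).

I don't know the size of the step with dextran, so I will take several early readings to see it. I will also confirm that the pH holds all day. A water dilution will serve only as a separate stability control.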